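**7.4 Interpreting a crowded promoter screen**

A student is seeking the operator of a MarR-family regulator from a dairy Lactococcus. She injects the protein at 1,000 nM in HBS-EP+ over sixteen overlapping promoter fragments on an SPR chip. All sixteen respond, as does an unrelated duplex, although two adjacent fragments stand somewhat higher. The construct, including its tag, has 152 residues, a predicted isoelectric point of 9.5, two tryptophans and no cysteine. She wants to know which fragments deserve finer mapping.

An SPR response reports bound mass, so a large signal need not mean recognition of a sequence. When a MarR protein carries even one cysteine per subunit, oxidation can make every fragment respond, probably through disulfide-linked dimers. Such a protein should be retested with 1 mM DTT before anything else changes. This construct has no cysteine and cannot form disulfides. It needs no reductant, and ordinary optimization is appropriate.

A basic protein at high concentration is likely to associate electrostatically with any DNA. The student should repeat the screen at 10 and 100 nM, retaining the unrelated duplex. If background persists, she can raise the salt or add nonspecific competitor DNA, and check for aggregation and binding to the reference surface.

She should then express each late, reference-subtracted response as a percentage of Rmax, which for one bound dimer equals captured DNA response × (dimer mass/probe mass) × 0.78. Fragments that remain clearly above the control should be truncated and aligned. If the adjacent pair passes this test, its overlap is the first place to look.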